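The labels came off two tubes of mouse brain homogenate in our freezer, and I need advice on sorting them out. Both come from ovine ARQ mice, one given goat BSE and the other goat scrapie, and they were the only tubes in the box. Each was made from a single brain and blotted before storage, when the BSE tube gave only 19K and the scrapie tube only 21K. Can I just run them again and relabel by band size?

Yes, you can. Band size misleads when you identify an agent from newly infected animals, because some recipients of BSE produce 21K. That task needs individual blots and a comparison of transmission across ARQ, VRQ and bovine PrP mice. Your tubes have already been typed, and no new recipient is involved, so each will retain its recorded pattern. Digest a sample of each as before and run them side by side with size controls. Label the 19K tube as BSE and the 21K tube as scrapie, and document the relabelling.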